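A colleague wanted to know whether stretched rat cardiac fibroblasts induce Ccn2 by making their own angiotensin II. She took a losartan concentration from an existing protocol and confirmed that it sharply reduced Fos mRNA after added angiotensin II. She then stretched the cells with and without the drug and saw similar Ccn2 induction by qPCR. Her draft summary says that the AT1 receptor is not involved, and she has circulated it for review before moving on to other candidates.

Choose the losartan concentration by its ability to stop angiotensin II from inducing Ccn2, and hold the conclusion until that is done. The Fos control shows that the drug is active. However, Ccn2 might reach its maximum on a small fraction of the signal Fos requires, in which case incomplete blockade would produce no decline at all. We do not know whether that is so in these cells, and the following work would tell us.

1. Make an angiotensin II dilution series that extends down to no Ccn2 response. Measure both genes at the times used in the original experiment.

2. Locate the losartan-treated Fos value on the Fos curve to estimate how much ligand activity remained, and see where that dose falls on the Ccn2 curve. For planning, effective ligand equals L/(1 + B/K), where L is angiotensin II concentration, B is losartan concentration and K is its dissociation constant. Losartan at nine times K gives only a tenfold reduction, whereas the goal is to reach the bottom of the Ccn2 curve.

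3. Test increasing losartan against an angiotensin II dose that gives maximal Ccn2 and covers what the cells might encounter locally. Adopt a concentration that leaves the cells healthy and Ccn2 close to resting levels. This step matters most.

4. Repeat the experiment with resting, stretched and angiotensin-treated cultures, each with and without losartan. If the drug blocks Ccn2 induction by the peptide and spares induction by stretch, AT1 independence is supported in this setting.

5. Knock down the precursor angiotensinogen, and measure angiotensin II in cells and medium. A partial knockdown may leave enough to saturate Ccn2. An effect of knockdown alone could reflect inadequate receptor blockade, intracellular peptide action or off-target silencing.

For now, the summary should read: "Losartan did not lower stretch-induced Ccn2, but we have not verified blockade for this gene and cannot rule out AT1."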